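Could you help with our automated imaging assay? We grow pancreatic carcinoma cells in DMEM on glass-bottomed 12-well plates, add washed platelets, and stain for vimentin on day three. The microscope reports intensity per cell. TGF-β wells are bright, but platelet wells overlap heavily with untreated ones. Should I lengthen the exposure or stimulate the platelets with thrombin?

I would first adjust the calcium at the moment you add platelets. DMEM supplies around 1.8 mM, which can weaken induction, likely because platelets activate too early. Longer exposure cannot recover protein that was never made, and thrombin overrides the tumor cells' own triggering of platelets.

Build the next experiment around six EGTA concentrations: 0, 1, 1.5, 2, 2.5 and 3.5 mM. Give each a platelet well, a buffer well and a well with TGF-β at 20 ng/mL, all replicated. The useful range is tight. Matching calcium at about 2 mM is a reasonable first guess, whereas induction may almost vanish above 3 mM.

Have the washed platelets ready at room temperature, at 2–4 × 10⁸/mL in PBS supplemented with 0.2% disodium citrate and 1% BSA. Replace the medium on confluent cells with 440 µL. Add EGTA, then immediately add platelets to roughly 2 × 10⁷/mL. The EGTA volume is the final volume multiplied by the ratio of target to stock concentration, so a 480 µL well needs 9.6 µL of 100 mM stock to reach 2 mM.

Rinse a companion plate for RNA at 18–20 hours. Top up the imaging plates with two volumes of fresh medium at 24 hours, then wash and fix on day three.

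Count attached cells as well as measuring brightness. Adopt the dose with the largest platelet effect that leaves attachment, untreated intensity and TGF-β intensity unchanged. At that dose, check TGF-β dependence by applying 5 µM SB431542 half an hour before platelets.

Inspect baseline staining before calling any culture a poor responder, and do not demand E-cadherin loss. It can persist despite induction, and chelation itself can disturb junctions and platelet aggregation. This approach rests on little evidence, so judge it against your EGTA-free wells, and repeat the series if you switch to an imaging medium.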